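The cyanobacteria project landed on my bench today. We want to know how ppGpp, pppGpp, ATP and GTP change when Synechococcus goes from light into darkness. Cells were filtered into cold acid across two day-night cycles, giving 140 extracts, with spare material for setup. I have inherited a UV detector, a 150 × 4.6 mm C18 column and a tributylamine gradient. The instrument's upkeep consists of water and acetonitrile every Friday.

Friday's cleaning will leave divalent metals behind, and these bind phosphates. They are the likely reason ppGpp can separate into a spike and a low hump within 30–50 injections, on a column otherwise good for roughly 250. Missing the hump could make my second night look weaker than my first.

So chelation goes into the queue about every 20 samples, provided the packing tolerates pH 8. I'll pump 20 mL of 5% acetonitrile, 20–30 mL of 50 mM EDTA at pH 8.0, and promptly another 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA. The normal organic wash follows, then tributylamine buffer until retention settles.

The evidence comes from limited E. coli work, so my timing may differ. I'll track a ppGpp standard's area, width and symmetry every ten injections, because good ATP peaks prove nothing here.

Clean columns can still miss pppGpp and basal ppGpp. I'll spike spare extract at the expected levels first, and move both compounds to strong anion exchange if I can't quantify them.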